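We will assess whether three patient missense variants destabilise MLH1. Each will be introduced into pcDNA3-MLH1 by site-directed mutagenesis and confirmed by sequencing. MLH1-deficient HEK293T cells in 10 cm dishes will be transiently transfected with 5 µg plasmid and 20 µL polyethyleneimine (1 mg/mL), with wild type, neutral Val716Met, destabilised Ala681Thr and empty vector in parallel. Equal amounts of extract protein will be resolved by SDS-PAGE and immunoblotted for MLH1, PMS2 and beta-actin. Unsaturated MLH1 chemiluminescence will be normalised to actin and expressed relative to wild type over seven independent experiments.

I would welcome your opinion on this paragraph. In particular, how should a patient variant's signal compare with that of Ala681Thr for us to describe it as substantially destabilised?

Let's draw the path from plasmid to band: delivery, transcription, translation and degradation. We want the last step, and actin only corrects loading, so could a variant look unstable because we made less mRNA?

To mimic Ala681Thr, we would need a consistent shortfall of very roughly a third to a half. Our constructs share a backbone, promoter and translation start, and differ at one codon. That should not affect uptake and rarely changes a cDNA's transcript level so much. Dish-to-dish variation will not keep penalising one construct over seven experiments. A poor plasmid preparation could, but comparable DNA quality makes that unlikely, and a second preparation or RT-qPCR would settle a borderline case.

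We might also ask whether we need to supply PMS2. The dependence mainly runs the other way: PMS2 needs MLH1 for stability, while MLH1 accumulates well alone. Endogenous PMS2 may give a faint band, but our MLH1 comparison holds, and both reference variants experience the same conditions.

So the design is sound, and we just need to add the decision rule. Provided Val716Met sits near wild type and Ala681Thr clearly below it, we call a variant substantially destabilised when its mean normalised signal is at or below that of Ala681Thr and clearly below Val716Met. It need not be significantly lower than Ala681Thr, which is itself destabilised. We describe a signal between the two references as an intermediate reduction, and one near Val716Met as showing no substantial destabilisation, although that variant could still be defective in repair.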